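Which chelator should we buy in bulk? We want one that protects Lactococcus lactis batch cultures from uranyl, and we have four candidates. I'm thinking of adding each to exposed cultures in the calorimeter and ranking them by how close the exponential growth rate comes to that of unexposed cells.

That ranking could make a useless chelator look excellent. In the L. lactis strain studied, uranyl already spares early growth, while depressing the second heat-flow peak.

Record replicated cultures until the signal nears baseline, including vehicle, uranyl-only and chelator-only controls. Subtract cell-free blanks, then graph heat flow against cumulative heat, keeping time traces for lag. Confirm that uranyl alone changes your later peak beyond replicate scatter. Buy the candidate that best restores that peak's height and position without disturbing the other phases.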